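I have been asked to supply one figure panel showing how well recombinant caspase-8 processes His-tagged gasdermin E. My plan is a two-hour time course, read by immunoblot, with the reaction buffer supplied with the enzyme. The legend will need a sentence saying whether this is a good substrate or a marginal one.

I need two buffers before I can write that sentence. This pair reacts weakly in standard neutral buffer and markedly better at pH 6.5, so the supplied buffer could steer me toward "marginal" even with perfectly good enzyme.

I will make otherwise identical MES/HEPES mixes at pH 6.5 and 7.4. Each gets 2 µM gasdermin E, with or without 100 nM caspase-8, and I will quantify the cleaved fraction at 0, 30 and 120 minutes. Both series will go on the same blot, and my legend will describe cleavage at each pH.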